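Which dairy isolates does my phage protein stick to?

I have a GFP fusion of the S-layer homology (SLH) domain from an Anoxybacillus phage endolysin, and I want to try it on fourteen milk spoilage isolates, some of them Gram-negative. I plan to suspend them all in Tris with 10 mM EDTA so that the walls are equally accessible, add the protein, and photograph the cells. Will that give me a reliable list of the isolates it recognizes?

Best answer: A strain that an SLH probe labels in plain buffer can be dark in 10 mM EDTA. The SLH domain of the endolysin LysBT1 behaves this way on both Escherichia coli BL21(DE3) and Geobacillus stearothermophilus, so Gram type won't tell you which isolates are at risk. Whether your domain does the same is an open question, but your plan would give you no way to notice. You need untreated cells of every isolate.

1. Grow each isolate to exponential phase, wash it, and divide it between two tubes. Include those you expect to be negative.
2. Add probe in 50 mM Tris-HCl, pH 7.4, with 10 mM EDTA in one tube and none in the other. Start from the LysBT1 conditions of 0.16 µM probe for one hour at 37°C.
3. Run GFP alone as the negative control and your phage's host as the positive control.
4. Wash twice and photograph intact cells at one exposure.
5. Read the tubes as a pair. Signal only without EDTA means EDTA-sensitive binding, and signal only with it means treatment-dependent binding. Signal in both means either buffer works. If both are dark while the host is bright, record no detectable binding.

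If an isolate does go dark in EDTA, that won't reveal the cause or where the ligand sits. EDTA might remove a surface ligand, or it might take up divalent cations that hold the probe on, perhaps nonspecifically. Neither explanation is established.

Before describing a surprising positive as specific, repeat the assay with the same concentration of a binding-site mutant that cannot label the host, the equivalent of R240A in LysBT1. Lost signal supports binding through that site, while persistent signal should be reported as possibly nonspecific.

Set up twenty-eight tubes plus controls, and list every isolate that labels in either buffer, with the condition beside it.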